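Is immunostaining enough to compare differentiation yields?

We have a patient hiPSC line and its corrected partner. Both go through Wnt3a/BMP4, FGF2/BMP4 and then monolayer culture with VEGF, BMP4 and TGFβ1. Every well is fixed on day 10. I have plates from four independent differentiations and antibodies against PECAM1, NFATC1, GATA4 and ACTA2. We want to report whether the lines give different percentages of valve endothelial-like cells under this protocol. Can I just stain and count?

The usual approach is to judge the cultures by day-10 staining, and its flaw is that it cannot predict what they will do next. Cells specified with BMP4 and TGFβ1 alongside VEGF may look clean and then become mesenchymal without induction, sometimes by day 16. That matters when they must serve as endothelial controls in a later transition assay.

However, you fix every well on day 10, and your question concerns that same day. There is no later culture period in which a control could drift, so go ahead and count.

1. Stain both lines together, using the same antibody dilutions and a nuclear counterstain. Put PECAM1 and NFATC1 in the same wells, and use parallel wells for GATA4 and ACTA2 if you are short of channels.
2. Include secondary-only controls to establish the background, along with known positive cells if you have them.
3. Image preselected positions with identical exposure settings. Choosing fields by eye tends to favor attractive endothelial patches.
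4. Hide the line identities, set thresholds, and apply them equally to both lines. Score NFATC1 in the nucleus.
5. Calculate the percentage as 100 times the number of cells positive for both PECAM1 and nuclear NFATC1, divided by all nuclei. Report GATA4, ACTA2 and cell density alongside it.
6. Average the fields within each well, then the wells within each differentiation. This gives you four independent values per line. If the lines were run side by side, analyze the paired differences and give a confidence interval.

Describe the result as the day-10 yield of marker-positive cells under your protocol. Labs have mixed results with these differentiations, so check that any difference recurs across your own runs before generalizing. You have no need to change the growth factors or remake the cells to answer this question.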